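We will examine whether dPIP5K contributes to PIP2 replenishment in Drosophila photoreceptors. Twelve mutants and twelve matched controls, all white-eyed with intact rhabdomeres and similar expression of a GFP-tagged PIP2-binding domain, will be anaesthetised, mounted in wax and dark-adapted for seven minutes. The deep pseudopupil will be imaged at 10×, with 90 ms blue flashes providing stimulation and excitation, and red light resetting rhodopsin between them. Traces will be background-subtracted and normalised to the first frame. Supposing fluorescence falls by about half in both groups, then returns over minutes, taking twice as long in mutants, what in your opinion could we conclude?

The probe brightens the pseudopupil while bound to rhabdomeric PIP2 and disperses when that lipid is hydrolysed. The main alternative is that illumination changes the signal directly. Bleaching, however, should be slight with 90 ms flashes at 10×, and would give a cumulative decline. Reversible GFP darkening would have to remove half the signal and recover at different rates in two genotypes carrying the same fluorophore, which is implausible. Pupillary pigment migration is effectively absent in white eyes, and red light restores the visual pigment to a comparable state before each frame.

Another concern is that recovery could reflect probe movement or a different starting depletion. Similar expression, intact rhabdomeres and equal fractional falls leave little room for either to produce a twofold delay.

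The reasonable conclusion is therefore that dPIP5K is needed for the normal rate of rhabdomeric PIP2 replenishment after light stimulation. Because mutants still recover, another kinase, lipid transport or any residual dPIP5K activity must also supply PIP2. The doubled recovery time does not mean that dPIP5K makes exactly half, since probe binding is nonlinear, and normalised traces do not establish equal resting PIP2 levels.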